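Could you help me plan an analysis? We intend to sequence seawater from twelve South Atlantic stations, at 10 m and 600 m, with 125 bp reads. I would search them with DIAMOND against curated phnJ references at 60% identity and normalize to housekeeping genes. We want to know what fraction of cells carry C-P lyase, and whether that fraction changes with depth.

Each hit will be a fragment of about 40 amino acids that resembles something in your references, so your count depends on both the community and the database. You can test it because phnJ nearly always shares a genome with phnI and phnM, and their abundances should match. Yet across much of the surface ocean, searches like yours give roughly ten times more phnJ than phnI. With ocean samples pooled, phnJ rises toward the mesopelagic while phnI falls. Which gene is right remains unsettled.

1. Search all three genes, starting with identity cutoffs of 50% for phnI, 60% for phnJ and 55% for phnM.
2. For each, calculate hits ÷ gene length ÷ mean copies per carrier genome.
3. Divide by the mean of hits ÷ gene length for recA, atpD, tufA, gyrB and hsp70.
4. In the same samples, compare abundance, best-hit taxonomy and the change from 10 m to 600 m.

Report a pathway fraction or depth trend where all three support it. Elsewhere, publish the three estimates and call that result unresolved.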